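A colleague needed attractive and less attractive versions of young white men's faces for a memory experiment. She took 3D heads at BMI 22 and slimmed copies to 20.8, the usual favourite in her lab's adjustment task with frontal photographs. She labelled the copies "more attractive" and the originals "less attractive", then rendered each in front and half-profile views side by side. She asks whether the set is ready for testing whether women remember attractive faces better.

Find the preferred weight in the final 3D display before assigning those labels. The target of 20.8 belongs to frontal photographs. Women tend to set men's faces about 1.4 BMI units heavier in two-view 3D, which puts the expected optimum near 22.2. Her originals may already be close to ideal, and slimming may have made them less appealing. A memory advantage for attractive faces could then be read backwards.

She should have the same women adjust both formats in randomized blocks, average their 3D-minus-photograph differences, and test each format against 22. If the 3D mean falls at the slider's midpoint, she should shift the range to confirm that the preference holds, because indifferent responding also averages to the middle. She can then build the attractive versions at the 3D optimum and the comparison versions well away from it.

Recruiting the lab's original raters would not rescue the old target, because the rater group matters far less than the display. The offset comes from few faces, so her own calibration should decide the final values.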